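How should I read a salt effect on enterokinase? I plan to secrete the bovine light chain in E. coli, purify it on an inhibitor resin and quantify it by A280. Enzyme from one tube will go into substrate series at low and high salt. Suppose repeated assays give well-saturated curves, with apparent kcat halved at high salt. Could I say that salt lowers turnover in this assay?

Yes, you could. Apparent kcat can mislead with this enzyme when you compare separate preparations, especially those made with different codons or expression temperatures. Both of your curves use enzyme from one tube, so its production history is identical, and any error in the stock concentration cancels in the ratio.

Check that salt does not alter the product's signal, then divide the high-salt kcat by the low-salt value as usual. Report that ratio, with its uncertainty, as the effect of salt on apparent turnover.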